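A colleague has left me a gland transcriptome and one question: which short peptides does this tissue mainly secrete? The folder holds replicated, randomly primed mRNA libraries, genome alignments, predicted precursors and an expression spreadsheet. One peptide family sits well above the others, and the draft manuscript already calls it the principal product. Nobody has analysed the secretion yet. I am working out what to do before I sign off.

My first move is to redo the ranking using only the stretch from start codon to stop codon. The spreadsheet presumably counts entire transcripts. If a couple of that family's members owe their reads to long 3′ UTRs, our principal product might scarcely be made, and dividing by transcript length wouldn't have rescued us.

I need trustworthy coding boundaries, so I'll check those against the spliced reads. Then depth is aligned coding bases over coding length, with overlapping mates counted once, ambiguous reads apportioned and identical-looking paralogues treated together. I'll express each depth per million of the total for all coding genes and average the libraries.

Next I want to see where the reads actually lie for the leaders and anything that jumps or drops. Do they cover the mature peptide? Is any UTR excess peculiar to that gene, or shared by transcripts of similar length, as degradation with poly(A) selection would predict? Where UTR reads propped up a rank, I'll use the new one.

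The family may well hold its place, since this effect is documented for only a few genes. Either way, I'll ask for mass spectrometry before we claim peptide abundance.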